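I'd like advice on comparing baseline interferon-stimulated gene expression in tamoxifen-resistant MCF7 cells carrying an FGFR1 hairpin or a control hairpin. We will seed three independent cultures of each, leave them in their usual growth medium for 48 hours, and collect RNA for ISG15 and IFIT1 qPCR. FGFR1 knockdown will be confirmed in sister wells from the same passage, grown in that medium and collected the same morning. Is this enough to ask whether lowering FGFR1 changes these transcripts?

Yes, that design answers your question. Validation in resting cells can mislead when a stimulus comes between the validation and the harvest. In this line, a day of transfected poly(dA:dT) fully restores hairpin-silenced FGFR1 mRNA, so a null result after that treatment would be inconclusive.

Your cells stay in growth medium throughout. The wells that confirm knockdown share their passage, conditions and collection time with the wells that supply your readout, so they describe the cells you are actually comparing.

Confirm the FGFR1 reduction in the sister wells as you intend. Normalize ISG15 and IFIT1 to stable reference genes, calculate the knockdown-to-control ratio for each independent culture, and report the average effect with its confidence interval. Treat the three cultures as your replicates, and average the technical qPCR wells within each.

If knockdown is good and the interval is narrow around no change, report that this degree of FGFR1 depletion has little effect on these two transcripts at baseline. Go ahead with the resting validation and the groups you already have.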